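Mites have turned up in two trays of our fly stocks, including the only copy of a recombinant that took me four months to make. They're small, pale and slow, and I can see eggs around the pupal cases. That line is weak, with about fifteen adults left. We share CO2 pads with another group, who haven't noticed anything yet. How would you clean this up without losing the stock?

These sound like food or mould mites, which compete with weak cultures but rarely harm adults, so the line should be recoverable. Quarantine both trays away from the fly room, standing the vials over soapy water, and tell the other group today, since shared pads spread mites.

Rescue the recombinant first. Using brief anaesthesia on a separate pad, inspect each adult, brush off any mites, and put the flies in one fresh vial with a little yeast and a tight, dense plug. Transfer them daily for three or four days, then every two or three days. Keep every vial in quarantine, including the original. The later ones are your likeliest clean cultures, and the earlier ones are insurance. If the adults fail, rinse larvae or pupae from those, inspect them and move them to fresh food. Crossing two or three males to clean balancer virgins gives you another backup.

Replace other affected stocks where possible and rapidly transfer the rest. Freeze discarded vials at −20°C for at least two days, wash trays and brushes in hot soapy water, and wipe pads, benches and shelves with 70% ethanol.

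Check around pupal cases weekly, and release stocks after two clean generations. Afterwards, discard cultures before they are a month old, because old vials are the usual reservoir.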